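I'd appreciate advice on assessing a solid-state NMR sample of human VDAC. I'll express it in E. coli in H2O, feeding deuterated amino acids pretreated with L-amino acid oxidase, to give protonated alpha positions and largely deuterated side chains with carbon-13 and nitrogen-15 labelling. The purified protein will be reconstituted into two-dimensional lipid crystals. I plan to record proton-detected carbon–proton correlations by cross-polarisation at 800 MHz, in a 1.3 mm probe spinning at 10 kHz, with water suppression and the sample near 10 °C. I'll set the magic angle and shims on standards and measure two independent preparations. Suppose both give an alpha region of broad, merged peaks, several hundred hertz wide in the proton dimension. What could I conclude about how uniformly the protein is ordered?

The 10 kHz spinning rate stands out, because a 1.3 mm probe can reach about 60 kHz. Side-chain deuteration helps, but expression in H2O leaves protonated amides close to your alpha protons, and alpha protons on neighbouring beta strands also approach closely. Their dipolar couplings are several kilohertz, which 10 kHz averages poorly. Even perfectly ordered VDAC could therefore give merged lines hundreds of hertz wide, in both preparations and despite good shimming.

You could conclude essentially nothing about order. Repeat at 55–60 kHz, which should be adequate with this labelling, and compensate for frictional heating. Then compare linewidths with spin-echo decay: substantial width beyond what that decay predicts would suggest structural heterogeneity.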